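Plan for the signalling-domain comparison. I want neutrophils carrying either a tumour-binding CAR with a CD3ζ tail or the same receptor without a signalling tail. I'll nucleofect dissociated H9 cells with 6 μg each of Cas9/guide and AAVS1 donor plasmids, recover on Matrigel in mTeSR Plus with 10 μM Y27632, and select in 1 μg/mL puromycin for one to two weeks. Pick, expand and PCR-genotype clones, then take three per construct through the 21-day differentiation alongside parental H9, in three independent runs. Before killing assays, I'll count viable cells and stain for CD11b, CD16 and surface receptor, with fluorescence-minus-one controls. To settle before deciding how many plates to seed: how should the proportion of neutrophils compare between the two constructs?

Let's imagine that genotyping and staining looked fine, yet our comparison proved misleading. What could we have missed? Going back to the start, editing and cloning might have left cells that had lost pluripotency, which PCR wouldn't reveal. But AAVS1 is a well-tolerated insertion site, and H9 cells routinely remain pluripotent through this sort of selection in mTeSR Plus. Both constructs get identical handling, so we'd need damage concentrated in most clones of one group. An occasional poor clone is much likelier, and it would stand out against its siblings and parental H9.

Next, could the CD3ζ tail signal without tumour present and divert development? Myeloid cells have Syk, so they can read its signalling motifs. CD11b and CD16 also appear on some monocytes and macrophages, so we could overlook a shift towards those. However, we'd need sustained signalling strong enough to override the cytokines directing differentiation, and nothing here suggests strong receptor clustering or abundant ligand in the culture. A cytospin or CD66b stain would confirm identity cheaply, but a substantial diversion is unlikely.

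So we should expect about the same proportion of neutrophils with both constructs, and about the same as parental H9, with clone and run variation exceeding any effect of the tail. We can seed equal numbers of plates for the two constructs, sized from our parental yield with the usual margin. The tail should make its difference when the finished cells meet their targets in the killing assay.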